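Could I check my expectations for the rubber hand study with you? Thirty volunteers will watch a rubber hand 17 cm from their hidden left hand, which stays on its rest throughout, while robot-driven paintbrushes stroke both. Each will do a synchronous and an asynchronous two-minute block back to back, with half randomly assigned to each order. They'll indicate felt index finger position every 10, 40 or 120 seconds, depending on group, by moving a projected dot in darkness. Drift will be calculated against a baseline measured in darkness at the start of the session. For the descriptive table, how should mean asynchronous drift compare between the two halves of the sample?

Random assignment makes the two halves comparable at the start, but they reach the asynchronous block in different states. One half comes straight from baseline, while the other has just had two minutes of synchronous stroking, which typically shifts felt position by roughly 1 to 3 cm.

That shift would have to fade almost immediately to be irrelevant. Moving or seeing the real hand would help reset it, but here the hand stays hidden on its rest, with no break. Asynchronous stroking weakens ownership without necessarily restoring felt position, and the rubber hand remains in view. Since you subtract only the initial baseline, any remaining shift counts as asynchronous drift.

The rest has another effect, because a motionless, unseen hand tends to feel closer to the midline over time, usually the direction of the rubber hand. This is probably smaller over two extra minutes, but it also inflates the second block. The dark intervals and dot judgments interrupt stroking and may alter drift, but they give no corrective information about the real hand, and shouldn't create an order difference if measurement frequency is balanced across orders.

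I would therefore expect greater mean asynchronous drift toward the rubber hand in the synchronous-first half, by roughly 1 cm, although fifteen people per half will give a noisy estimate. Report the orders separately, treating the asynchronous-first mean as the cleaner estimate. To make them comparable, have participants move and see their hand between blocks, then take a fresh baseline before each.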